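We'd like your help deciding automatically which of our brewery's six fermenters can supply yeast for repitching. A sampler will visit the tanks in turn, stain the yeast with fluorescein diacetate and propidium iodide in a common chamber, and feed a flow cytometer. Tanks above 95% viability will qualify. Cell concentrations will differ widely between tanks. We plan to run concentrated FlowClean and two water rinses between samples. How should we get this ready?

Settle the wash before you fix the viability gates, because your yeast will be stained where the cleaner has just been.

On the OC-300 sampler, neat or 10% FlowClean slightly alters the DAPI fingerprint of the live bacterium Kocuria rhizophila even after two rinses, presumably through protease left in droplets. Neat cleaner also does no better than water at removing some bacterial species. At 1%, the alteration disappears and cleaning remains about as good as at 10%. Yeast with your dyes may or may not be sensitive, but a small movement across a gate could change a decision at 95%.

First, prepare 1% cleaner from 10 mL FlowClean and 990 mL ultrapure water. Program it through all ports, chambers and syringes after every measurement, followed by two ultrapure water rinses.

Second, split one yeast sample containing both live and dead cells, and measure a water blank for background. Run a few alternating yeast samples and blanks under each of three washes: water alone, 1% and your concentrated cleaner.

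Third, subtract background from each blank's cell concentration and divide by the concentration of the yeast sample before it. This is your carryover fraction.

Fourth, compare the positions of the live and dead clusters, and the resulting viability, with those obtained using water alone.

Fifth, work out what carryover means for your tank order. Bacteria on the OC-300 carry over at roughly 1–4% with the dilute wash, but use your own figure. Supposing it were 3%, a preceding sample ten times as dense and containing 10% dead cells would contribute about three dead cells per hundred cells of the next sample. That could fail a good tank.

Put 1% into service if it preserves the water-only staining pattern and cleans about as well as the best option, and remeasure any borderline tank after a blank before approving its yeast.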